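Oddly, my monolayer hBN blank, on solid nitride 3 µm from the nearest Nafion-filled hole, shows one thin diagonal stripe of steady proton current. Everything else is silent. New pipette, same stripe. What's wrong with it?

Probably nothing is wrong with the measurement. A stripe that survives a pipette change suggests a real proton path to the Nafion. The candidates, likeliest first, are these:

1. A wrinkle or fold in the hBN runs to a hole, not necessarily the nearest one. Protons can cross intact hBN at the strained ridge, then travel along the cavity beneath it, probably through trapped water. AFM would show a ridge a few nanometres high matching the stripe.
2. A crack or scratch in the nitride has filled with Nafion. Look for a groove or line continuing beyond the flake, and change chips if it crosses holes you need.
3. A tear or a streak of polymer residue provides a wet surface path. This would appear as a slit or a deposit with different phase contrast.

First rescan a wider area, including neighbouring holes, with the scan direction rotated by 90°. A real feature stays put on the chip, and you can follow it towards its source. If it moves or changes angle, look for periodic electrical pickup instead. Then overlay a gentle tapping AFM image on the current map.

For your blank, choose flat hBN clear of rims and wrinkles, since distance from a hole alone is no guarantee. The silent area already gives you a reasonable baseline, provided you report the stripe separately. Keep that map, since transport along a wrinkle could be a result in itself.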